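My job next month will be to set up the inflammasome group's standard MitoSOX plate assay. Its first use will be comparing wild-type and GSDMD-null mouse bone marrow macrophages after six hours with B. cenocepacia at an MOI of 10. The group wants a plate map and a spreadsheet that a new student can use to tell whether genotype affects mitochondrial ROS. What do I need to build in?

I could just compare infected wells, but the wild type will lyse more. A student would see similar fluorescence and write "GSDMD-independent," which wouldn't follow. With glycine holding lysis near the null's level, wild type reads higher, so my template needs both conditions.

That makes eight groups, crossing genotype, infection and glycine, plus full-lysis controls. I'll specify 5 mM glycine from one hour before infection to the end.

At six hours, supernatant comes off for LDH. The spreadsheet will calculate 100 × (sample − uninfected)/(fully lysed − uninfected) and display it first, so that the user confirms matched release under glycine.

For staining, I'll use 2 µM MitoSOX in imaging solution for 30 minutes at 37°C and 5% CO₂, followed by a PBS wash and a 510/580 nm reading in imaging solution. Values relative to untreated cells go into a two-way ANOVA with Holm's adjustment.

Protected cells may not represent unprotected ones, so I'll have the sheet always export the two comparisons side by side, each labeled with its glycine condition.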